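Spot tests are meant to reveal which bacteria a phage can multiply in. A visible plaque, however, needs successive infections to spread through agar. Some true hosts yield progeny without plaques, and are recognised only when phage numbers rise in broth.

Faecal culture is meant to reveal whether bacteria persist in a mouse's gut. For unknown reasons, faeces can test negative for weeks while gut contents still hold the strain. Both methods demand something beyond the event being investigated.

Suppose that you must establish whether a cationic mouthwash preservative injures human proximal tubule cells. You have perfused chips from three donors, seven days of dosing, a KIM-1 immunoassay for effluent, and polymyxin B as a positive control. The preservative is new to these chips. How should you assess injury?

The immunoassay detects a response to damage, and wherever detection needs an additional event, real positives can go uncounted.

| Sought | Also required | Direct measure |
|---|---|---|
| Phage replication | Spread through agar | Titre in broth |
| Gut carriage | Exit in faeces | Segment culture |
| Tubule injury | KIM-1 expression and shedding | Dead cells |

A harmful preservative could therefore pass as harmless. Limited evidence shows that benzalkonium can leave KIM-1 flat at ten times a concentration that kills cells, even while polymyxin B raises it. That control cannot validate another compound's negative.

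Stain chips at every dose, and both vehicle and positive controls, with calcein AM, ethidium homodimer-1 and Hoechst 33342. Count at least three random regions per tubule, treating chips as replicates. Measure preservative and metabolites in inlet medium, effluent and lysates by LC–MS/MS. Report no detectable injury only if staining is also negative and exposure is confirmed.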